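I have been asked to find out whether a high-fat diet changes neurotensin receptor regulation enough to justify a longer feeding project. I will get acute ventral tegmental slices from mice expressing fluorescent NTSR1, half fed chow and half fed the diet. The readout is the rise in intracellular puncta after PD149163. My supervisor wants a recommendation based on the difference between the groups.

My recommendation depends on receptors starting at the surface. Slicing probably releases neurotensin and internalizes them early, and unequal release could masquerade as altered regulation. I will therefore recover and hold both groups' slices in the reversible antagonist SR48692 at 1 μM. Only at the microscope will I switch to drug-free ACSF, record a baseline and add 10 μM PD149163. That dose works despite carryover, although I cannot trust onset rates. The benefit remains unquantified, so I will first try each diet with and without pretreatment.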